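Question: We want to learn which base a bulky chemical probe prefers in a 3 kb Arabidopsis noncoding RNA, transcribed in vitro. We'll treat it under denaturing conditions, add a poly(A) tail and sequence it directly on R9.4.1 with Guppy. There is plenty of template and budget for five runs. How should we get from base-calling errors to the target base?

Best answer: You'll be tracing a cause through a readout that blurs adjacent residues. Blurred readouts may fail at their existing weak points, so the commonest new error needn't mark the source.

This platform's weak point is U, which gains the most mismatches even when the modification is biotin on C, probably through effects on neighbours. Whether your adduct and sequence behave likewise is unknown, but simple totals could make a cytidine probe look uridine-selective.

Base your assignment on the most affected positions. Use three runs for independent untreated preparations, one for the probed RNA and one for the same transcript made with one-third biotin-CTP. Subtract control error rates position by position, rank, and seek a base commoner in the top 150 sites than in the bottom 150 or the full sequence. The standard should point to C, so confirm that it does before interpreting the probe.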